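Where does a wrong assumption end up? Models of how people adapt their reaching often hold noise constant. Planning noise probably grows during fast learning, so these fits assign too much variability to executing the movement, while still reproducing the average learning curve.

Similarly, biochemists count flavin radicals by fitting absorbance with spectra taken from separate proteins. A binding partner can dim the radical, possibly by shielding it, and the fit then reports too few. In both cases, an estimate pays for an error in something held fixed.

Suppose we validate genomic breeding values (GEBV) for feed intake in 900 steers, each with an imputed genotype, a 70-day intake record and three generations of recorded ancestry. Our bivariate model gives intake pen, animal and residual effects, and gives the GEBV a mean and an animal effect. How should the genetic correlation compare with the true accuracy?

This model holds the GEBV's residual variance and covariance at zero, as rigidly as the noise levels and spectra above, leaving the genetic terms to compensate. Imputation noise should enlarge the genetic variance and lower the correlation. Pedigree errors can create a positive residual covariance, whose omission should raise it. Both expectations are theoretical, and we could misjudge the equation in either direction.

GEBV heritability can be as low as 0.4, so estimate both residual terms. The biochemists need a second instrument, but we need only refit.

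1. Fit each GEBV as mean + animal + residual. If heritability is clearly below one, check parentage, sample identity and imputation.
2. Fit jointly, freeing both residual variances and their covariance. Start the GEBV residual at 5% or more of its variance.
3. Report accuracy with GEBV heritability and standard errors.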